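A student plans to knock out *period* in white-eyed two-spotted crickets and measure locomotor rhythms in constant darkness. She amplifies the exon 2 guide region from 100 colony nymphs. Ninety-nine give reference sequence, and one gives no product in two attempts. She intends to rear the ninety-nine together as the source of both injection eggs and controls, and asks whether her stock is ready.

**1. What should she do with the remaining nymph?**

She should keep it and amplify exons 1, 2 and 3 with an unlinked control. This strain can carry a deletion that mimics a knockout, although the evidence comes from one colony. Failure of only exons 2 and 3 suggests a homozygote. Mapping along the gene and sequencing cDNA between exons 1 and 16 would confirm it.

**2. If it is homozygous, are the others wild type?**

Many probably are not. With random mating, q² = 0.01 gives q = 0.1, so carriers occur at 2q(1−q) = 0.18, though one animal gives only a rough estimate. Carriers sequence normally because only the intact chromosome amplifies. Mating them together would put clock mutants among her controls.

**3. What would make the stock ready?**

Every founder must show two copies, even if no reaction had failed. Using validated digital PCR against a single-copy autosomal reference, she should keep virgins with exon 2 ratios near 1 and reject those near 0.5. She should then breed single pairs and check offspring copy number and rhythms before pooling.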